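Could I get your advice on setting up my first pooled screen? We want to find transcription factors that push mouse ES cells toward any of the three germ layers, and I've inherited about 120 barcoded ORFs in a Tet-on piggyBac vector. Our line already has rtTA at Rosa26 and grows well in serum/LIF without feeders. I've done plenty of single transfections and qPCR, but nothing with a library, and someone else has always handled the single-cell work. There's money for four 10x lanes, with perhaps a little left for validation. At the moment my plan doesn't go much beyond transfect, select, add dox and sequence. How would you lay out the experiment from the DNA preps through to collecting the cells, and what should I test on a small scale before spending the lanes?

I'd aim for mostly one ORF per cell, two independent transfections, and a main harvest after about 24 hours of dox. Even in serum/LIF, potent factors reshape the transcriptome within a day. Their cells then divide more slowly and die more often, so waiting three days or more can cost you your strongest hits.

First check that the barcode can be read by 10x. For 3' chemistry it should be transcribed and within a few hundred bases of the polyA site, and you should plan a targeted barcode PCR from the cDNA.

Prep the plasmids individually, verify the ORF and barcode pairings, and pool equimolar amounts. Add barcoded fluorescent protein controls at 5 to 10%, plus Gata6 as a positive control, and sequence the pool. PiggyBac readily inserts multiple copies, so dilute the library with carrier DNA, testing about 1:10, 1:50 and 1:200 with constant transposase. A mix of two colors lets you estimate multiple integration by flow. Aim for at least 500 independent integrants per ORF, or 60,000 per replicate. Select for seven to ten days in tetracycline-free serum, freeze stocks, and carry at least 1,000 cells per ORF at each passage.

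Before spending a lane, do a kill curve, titrate dox around 1 µg/ml, and sequence barcodes from the selected cells. Timing may differ in your line, so induce a few strong and weak factors separately and take the earliest clear response at 12, 24, 48 or 72 hours, using cell counts, viability and qPCR for Pou5f1, Nanog, Sox17, T and Sox1. I'd keep LIF for its cleaner background. Withdrawing it may reveal weaker factors, while N2B27 favors neural fates, and either needs its own time course. Confirm barcode amplification from oligo(dT) cDNA and rehearse the harvest, aiming for over 90% viability.

For the screen, seed sparsely, feed daily with fresh dox, and run one lane per replicate at 24 hours and another at 72 for slower factors. Recovering 10,000 to 15,000 cells per lane should leave roughly 75 to 125 per ORF per time point after losses. Your neutral constructs are the main reference because they share the dox and medium. Harvest gently but completely with Accutase, since differentiated cells may detach differently, and save pellets for genomic barcode counts. Expect incipient lineage programs at 24 hours, and keep early hits even if they vanish later. Spend the remainder on testing the best five to ten hits individually, withdrawing dox after three days and checking commitment at day seven.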